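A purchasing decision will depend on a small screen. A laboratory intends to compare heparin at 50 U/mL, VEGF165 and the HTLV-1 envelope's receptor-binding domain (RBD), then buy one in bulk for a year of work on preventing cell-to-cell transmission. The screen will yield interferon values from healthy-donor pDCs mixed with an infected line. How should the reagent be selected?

Ranking by loss of interferon is the customary shortcut, but it treats a pDC response as a measure of T-cell infection.

Let T be transmission and I be interferon, and define k = I/T. Dividing treated by untreated values gives I₁/I₀ = (k₁/k₀)(T₁/T₀). The interferon ratio therefore equals the transmission ratio only if the reagent leaves k unchanged.

Heparin at this dose breaks that condition. Interferon and pDC contacts rise, for reasons not yet established, while transmission shows no detectable change. This is apparently known from one line, so the laboratory should compare treatments in its own.

It follows that T₁/T₀ must be measured directly with reporter T cells. Obtain I₁/I₀ separately within each donor, using RBD as the reference inhibitor in both assays. Add a third ratio, treated over untreated interferon after TLR7 agonist stimulation, which must hold steady before lower co-culture interferon can mean blocked sensing.

Rank on transmission. With infected cells, RBD lowers it and VEGF165 does not, so budget for RBD and order once the reporter assay agrees.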